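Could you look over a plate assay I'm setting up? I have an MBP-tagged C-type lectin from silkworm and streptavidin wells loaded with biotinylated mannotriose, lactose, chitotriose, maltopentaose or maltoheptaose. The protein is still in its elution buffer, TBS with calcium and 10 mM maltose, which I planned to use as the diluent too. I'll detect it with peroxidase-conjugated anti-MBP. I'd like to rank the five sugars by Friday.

Change the diluent first. Your maltopentaose and maltoheptaose wells can retain MBP even in 10 mM maltose. Both sugars bind the tag more tightly than maltose does, and a crowded surface probably adds avidity, so your ranking could reflect the tag.

1. Exchange into TBS at pH 7.4 with calcium and 10 mM maltotriose, then add 0.1% BSA. Maltotriose binds MBP about six times more tightly than maltose.
2. Preincubate for 15 minutes before loading, and include maltotriose with the antibody.
3. Supplement all washes with 1 mM maltotriose, washing twice with 0.01% Tween-20 and once without.
4. Include equimolar free MBP with and without competitor, and verify that your antibody detects sugar-bound MBP. This slide recipe is untested in TBS plates, so look for complete loss of the control's maltodextrin signal. If some lingers, lower the protein or increase the wash maltotriose.
5. Rank sugars that are positive in all replicates and negative with blocked MBP.

Report blank maltodextrin wells as unresolved until you try another tag, since maltotriose could inhibit your lectin as well.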